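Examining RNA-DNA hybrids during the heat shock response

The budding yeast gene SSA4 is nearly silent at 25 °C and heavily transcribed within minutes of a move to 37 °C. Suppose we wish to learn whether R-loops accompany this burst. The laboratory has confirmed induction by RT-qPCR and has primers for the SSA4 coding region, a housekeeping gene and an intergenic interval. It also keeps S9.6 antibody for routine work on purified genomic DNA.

The decisive choice is to fix the cells while the gene is firing. S9.6 precipitation of purified DNA (DRIP) reports only hybrids that outlast extraction and digestion. Newly induced hybrids can escape it, probably through instability, even when a housekeeping locus gives good signal.

Instead, perform R-ChIP, the crosslinked immunoprecipitation of the hybrid-binding enzyme RNase H1. Prepare shifted and unshifted cultures of cells expressing FLAG-tagged enzyme and of cells carrying empty vector. After 15 minutes of heat, and before centrifugation, fix each at its own temperature in 1% formaldehyde for 10 minutes. Quench with glycine, lyse, sonicate and reserve 2% as input. Recover chromatin on anti-FLAG agarose, wash, reverse the crosslinks and purify DNA for qPCR. Percent input is approximately 2 × 2^(Ct_input − Ct_IP).

A convincing signal increases with heat and stands above both the intergenic interval and the shifted empty-vector sample, since heavy transcription alone produces ChIP background. Avoid normalizing to housekeeping genes, which heat may repress.

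Enzyme binding indicates hybrids only indirectly. Evidence that this approach generally outperforms DRIP at induced genes is limited, and running both on your locus will test it.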